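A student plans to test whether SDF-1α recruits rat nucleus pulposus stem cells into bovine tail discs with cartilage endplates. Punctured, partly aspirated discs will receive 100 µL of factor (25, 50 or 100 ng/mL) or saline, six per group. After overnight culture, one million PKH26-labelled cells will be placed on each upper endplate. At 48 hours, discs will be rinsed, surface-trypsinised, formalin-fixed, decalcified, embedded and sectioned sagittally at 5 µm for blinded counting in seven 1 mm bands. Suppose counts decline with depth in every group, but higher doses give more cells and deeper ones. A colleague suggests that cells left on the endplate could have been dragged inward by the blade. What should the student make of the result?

Blade drag could produce counts that decline with depth, so that gradient alone proves little. However, saline discs receive the same cells and cutting. To mimic the dose response, SDF-1α would have to leave substantially more cells on the surface despite rinsing and trypsin, and the blade would then have to carry them millimetres. Fixation and embedding hold cells in place, and the few displaced usually lie along scores or above the section plane. Drag is therefore likely to be minor background.

The other treatments mainly threaten the label. PKH26 sits in membrane lipid, so acid decalcification may weaken its signal and paraffin-processing solvents can extract it, making EDTA and frozen sections preferable. Such losses would lower counts across all groups, however, without creating a dose trend. Shed dye and formalin-enhanced autofluorescence could add false counts, but these also have little reason to rise and deepen with dose when puncture, aspiration and injected volume are matched.

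The student should read the result as dose-dependent recruitment of labelled cells into the discs by SDF-1α, measured against saline. Confirming that deep signals surround nuclei within the tissue plane, or cutting a few blocks towards the seeded endplate, would answer the colleague directly.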